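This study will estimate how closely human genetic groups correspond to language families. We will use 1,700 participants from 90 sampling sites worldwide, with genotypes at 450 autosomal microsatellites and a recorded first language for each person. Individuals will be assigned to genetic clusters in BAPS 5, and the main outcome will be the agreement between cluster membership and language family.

Agreement will be calculated only after the clustering meets a benchmark. In data of this kind, simply setting the maximum K somewhat above the expected count can lose about half the clusters, which would distort the comparison with language.

We will first cluster the sites as indivisible units in ten runs at K = 30. The highest log marginal likelihood (logML) will be the benchmark. Participants, loci, model and the default uniform prior will stay fixed, so that this partition is also a candidate solution for individuals, with a directly comparable score.

We will then cluster individuals at K = 30, beginning from that partition and allowing participants to be reassigned. Should our implementation lack this facility, we will use default searches with ceilings in the high hundreds, extending beyond 850 as needed. The decision to raise K further will rest on logML, because cluster numbers increase before the score becomes adequate.

The best individual partition that matches or exceeds the benchmark will be cross-tabulated against language family.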